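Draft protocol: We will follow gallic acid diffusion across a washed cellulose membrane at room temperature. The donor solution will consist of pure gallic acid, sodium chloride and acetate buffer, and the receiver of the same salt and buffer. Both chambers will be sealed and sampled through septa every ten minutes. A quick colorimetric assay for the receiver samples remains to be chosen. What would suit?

Comments: Evaporation often distorts diffusion measurements, but these chambers are sealed.

Reading a mixture against a single standard does assume that nothing else boosts the analyte's response. FRAP, the convenient choice, can break that assumption, since a barely responsive thiol at twofold excess can double a phenol's signal or worse. That would exaggerate transport. It requires a thiol, though, and none of these ingredients, including the membrane, contains sulfur. There is nothing to mask, so use FRAP as usual.

1. Prepare gallic acid standards and a blank in receiver solution.
2. Add FRAP reagent to standards and samples, and read each after six minutes.
3. Take concentrations directly from the standard curve and plot them against time.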